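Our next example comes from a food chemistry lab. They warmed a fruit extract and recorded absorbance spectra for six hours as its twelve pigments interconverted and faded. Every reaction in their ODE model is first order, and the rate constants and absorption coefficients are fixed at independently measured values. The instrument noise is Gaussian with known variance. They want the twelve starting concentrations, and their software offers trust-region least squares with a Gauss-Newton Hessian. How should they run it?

Most of you would start by solving each trust-region subproblem exactly, and here you would be right.

When would I hesitate? Imagine fitting dozens of poorly determined rate constants. Your Hessian would be an approximation, and exact steps seem to follow its mistakes too faithfully. Stepping within the plane of the gradient and Newton direction then usually buys more successful starts per gradient evaluation. Labs disagree on how widely that holds, so you would test both from matching starts.

But look at what is unknown today. With fixed first-order kinetics, every absorbance is a linear function of the starting concentrations. Gauss-Newton leaves out terms containing second derivatives of the residuals, and those are all zero. It therefore gives the true Hessian, and there are no curvature mistakes to follow.

So simulate a unit amount of each pigment to build the response matrix, weight by the inverse noise standard deviations, require nonnegative concentrations, and use the exact solver. The problem is convex, so check that a second start reaches the same objective value, and then examine your residuals.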